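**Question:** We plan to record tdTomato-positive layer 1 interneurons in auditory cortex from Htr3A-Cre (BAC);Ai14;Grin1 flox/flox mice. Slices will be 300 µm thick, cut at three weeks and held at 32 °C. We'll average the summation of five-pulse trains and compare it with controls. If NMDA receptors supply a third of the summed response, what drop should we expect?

**Best answer:** Possibly much less than a third. You are grouping cells on the assumption that a treatment reached them all. Whenever it misses some, they carry on normally and drag the average towards the control.

Anatomists meet this when they trace cortical neurons projecting to lower brain regions and assign everything unlabelled to another class. Small injections miss the earliest-born neurons, which are then misfiled.

Your misfiled cells would be red ones with working receptors, making NMDA receptors look less important than they are. That is only a suspicion in auditory cortex. In hippocampal neurogliaform cells, however, this cross abolishes synaptic NMDA current in only about a quarter of labelled cells, and half keep NMDA/AMPA ratios above 1, at both postnatal days 6–11 and 16–21. Nkx2.1-Cre gives nearly complete loss with the same allele, so each driver needs calibrating.

After each cell's trains, re-patch with a caesium internal solution if you used potassium, then block GABA receptors and measure AMPA current at −70 mV. Then block AMPA receptors, measure NMDA current at +50 mV, and divide NMDA by AMPA. Split the cells at the lowest ratio in matched controls, and compare affected cells with escapers from the same slices.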